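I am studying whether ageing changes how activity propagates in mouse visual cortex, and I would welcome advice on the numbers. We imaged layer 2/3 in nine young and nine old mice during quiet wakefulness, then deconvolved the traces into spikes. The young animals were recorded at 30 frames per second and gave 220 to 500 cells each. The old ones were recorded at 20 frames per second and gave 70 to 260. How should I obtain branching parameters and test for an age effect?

Your biggest risk is mistaking cell yield for ageing. Imaging watches the same few neurons and lumps their spikes into frames. That combination can pull multistep regression estimates down, steeply under roughly 100 cells, despite the estimator's reputation for tolerating subsampling.

Start by mapping this dependence in every mouse. Draw cells at random, many times at each of several counts. For each draw, regress the summed activity k frames ahead on the present activity, and fit the slopes with b·m^k. Use stationary recordings and a shared lag span lasting several decay times.

Next, hide the ages and select a single count beyond which m stops climbing. Expect to need 125 or more, although that guide is model-based and may not suit cortex. Average the draws there, omitting mice that fall short and listing omissions by age. Cutting everyone to 70 is a poor main analysis, because the bias also varies with the true m.

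Finally, since frame intervals differ, compare τ = −Δt/ln(m), and see whether the effect holds at other shared counts. If the curves are flat throughout, you can skip matching.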